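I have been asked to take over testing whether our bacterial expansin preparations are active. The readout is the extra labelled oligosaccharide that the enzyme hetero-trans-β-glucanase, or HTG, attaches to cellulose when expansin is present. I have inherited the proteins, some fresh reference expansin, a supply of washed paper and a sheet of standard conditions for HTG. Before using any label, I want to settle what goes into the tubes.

My instinct is to use HTG's optimum, pH 5.5, but expansin barely stimulates there, and I could discard good protein. I need the greatest contrast. I will run the reference against buffer at pH 4.5, 5.5, 6 and 6.8, subtract inactive-HTG blanks, and divide expansin counts by buffer counts. The largest reproducible ratio with counts well above background decides my pH. I expect 4.5, though the evidence is thin enough to need this check. Every tube gets bovine serum albumin, since real stimulation survives it and nonspecific protein effects should disappear.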